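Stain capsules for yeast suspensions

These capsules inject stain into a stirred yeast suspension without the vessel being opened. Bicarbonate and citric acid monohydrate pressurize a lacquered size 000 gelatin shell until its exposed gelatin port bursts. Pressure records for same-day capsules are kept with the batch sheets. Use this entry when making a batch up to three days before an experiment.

1. **Use the monohydrate as supplied, without drying.** Its water helps make gas quickly. The immersed port appears to weaken steadily, so a dried, slower charge can lose over half its burst pressure.
2. **Bring the glove box to 15–19% relative humidity.** Damp air promotes early reaction, even with dried acid.
3. **Mix and fill inside the box.** Use 420 mg per shell, at 1.2 parts bicarbonate to one part acid by mass. Close the seam with UV-curing glue so it holds gas.
4. **Heat-seal foil pouches before removing them.** The enclosed air stays with the capsules throughout storage.
5. **Keep them at room temperature without desiccant.** Both cold and desiccant encourage cracking.
6. **Allow for later firing.** Steadier timing requires dried acid, with an enteric covering and an acid presoak to protect the port while pressure builds.
7. **Measure at least five stored and five fresh capsules in your medium.** These conditions are not widely validated. Caking with wall holes points to early reaction, while a long lag with sound walls points to insufficient water.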